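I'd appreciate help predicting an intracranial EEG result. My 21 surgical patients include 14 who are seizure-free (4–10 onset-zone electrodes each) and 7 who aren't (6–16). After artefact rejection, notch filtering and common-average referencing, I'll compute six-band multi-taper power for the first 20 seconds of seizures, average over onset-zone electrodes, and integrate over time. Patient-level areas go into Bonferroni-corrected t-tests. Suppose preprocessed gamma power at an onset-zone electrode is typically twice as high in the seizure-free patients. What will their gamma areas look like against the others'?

Your groups have different ranges of onset-zone electrode counts, so it is worth asking whether that alone could shift the areas. It would if you summed across electrodes, but you average, and the mean of 16 electrodes has the same expected value as the mean of four with the same typical power. Having fewer electrodes mainly makes a patient's estimate somewhat noisier. Broader labelling could dilute the mean with weakly involved contacts, but your twofold difference already describes the typical labelled electrode after preprocessing, so any dilution is included in it.

The remaining steps preserve that ratio. Multi-taper estimates scale with signal power, and everyone is integrated over the same 20 seconds, which multiplies mean power by the same constant. Whether the difference clears a six-band Bonferroni threshold of about 0.008, with 14 patients against 7, will depend on the spread between patients.

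On a linear power scale, the seizure-free patients' gamma areas will typically be about twice as large as the others'.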